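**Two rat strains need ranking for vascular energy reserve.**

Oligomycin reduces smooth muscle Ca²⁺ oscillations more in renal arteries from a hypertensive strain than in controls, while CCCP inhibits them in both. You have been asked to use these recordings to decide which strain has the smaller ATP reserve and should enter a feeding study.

Postpone the ranking, because the more sensitive strain may simply accumulate more reactive oxygen species (ROS). Oligomycin can inhibit oscillations this way, resembling CCCP without sharing its mechanism. In each strain, give vehicle and each inhibitor with and without the mitochondrial antioxidant MitoTEMPO (10 µM), and measure total ROS and superoxide. Compare inhibition, calculated as 1 − after/before. Whatever the antioxidant removes points to ROS, and the remainder needs ATP measurements before it can support a ranking. Laboratories disagree about this effect, so verify it in both strains.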